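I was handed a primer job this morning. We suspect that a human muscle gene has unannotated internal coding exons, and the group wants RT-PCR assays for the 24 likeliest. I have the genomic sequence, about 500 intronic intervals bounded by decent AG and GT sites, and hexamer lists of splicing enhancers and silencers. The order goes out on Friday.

The assays can only find what I shortlist. Sorting by motif density within each interval would favor anything lying in an enhancer-rich, silencer-poor stretch of intron. Real exons tend to differ from their surroundings while most pseudo-exons blend in, so each interval needs its own background.

I'll trim 3 nucleotides from both ends and take 100 intronic nucleotides per side, skipping the nearest 20 upstream and 6 downstream to avoid splice signals. Scanning the pieces separately, I'll count each motif-covered position once. For each list, the covered fractions in the interval (De) and pooled flanks (Di) give (De − Di) / max(De, Di), or zero if both are zero.

I want positive enhancer values and negative silencer values, provisionally beyond +0.14 and −0.22. Silencers gain most from the comparison. Antisense Alus look good on silencers even when unspliced, so I'll judge those against Alu pseudo-exons. Intervals under 46 nucleotides or with introns under 126 get flagged as untested.

Before ordering, I'll check that known exons separate from repeat-free pseudo-exons. Rarely included exons could still miss my list.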